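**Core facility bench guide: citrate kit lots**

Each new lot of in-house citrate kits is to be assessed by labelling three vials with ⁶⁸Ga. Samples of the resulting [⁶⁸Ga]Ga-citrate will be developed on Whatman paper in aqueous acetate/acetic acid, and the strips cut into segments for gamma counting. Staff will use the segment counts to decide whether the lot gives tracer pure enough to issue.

Each segment's count is the sum of all the gallium species that stop there. Citrate travels near the front, while free gallium can end up both there and near the origin. Adding up the upper segments can therefore credit a poor kit with product it never made.

1. **Develop one strip of generator eluate and another of product, using everyday materials and spotting.** This is the essential step, because the split varies between labs and labelled kits alone will not show it.

2. **Cut and count them identically.** Matching segments reveal any overlap. Stay with paper if the eluate gives only background in the product segments.

3. **Otherwise, transfer the assay to iTLC-SG.** Use sodium acetate (1.36 g) and acetic acid (0.58 mL) in water (100 mL). This holds free gallium around Rf 0.1 and carries citrate to around 0.9.

4. **Rerun both controls on the new support.** Their peaks locate the cut, at roughly Rf 0.5.

5. **Test the vials on whichever system passed.** Express product counts as a percentage of all counts on the strip, and issue the lot if all three meet specification.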